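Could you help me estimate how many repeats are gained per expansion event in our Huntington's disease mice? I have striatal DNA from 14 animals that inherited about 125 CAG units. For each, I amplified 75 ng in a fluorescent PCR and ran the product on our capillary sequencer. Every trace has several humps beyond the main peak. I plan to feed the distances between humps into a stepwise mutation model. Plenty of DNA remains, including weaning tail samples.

A step size fitted now could describe chance bumps in the PCR. Although 75 ng holds about 10,000 genomes, expanded peaks shift in position and height between reactions, possibly because few long templates amplify. Evidence for this is limited, so measure it in your samples.

1. Run about eight independent PCRs on a few representative DNAs. Reinject one product to isolate instrument noise.
2. Give every mouse at least three to five PCRs, each run separately. Increase this to n = (s/d)² if needed, where s is the pilot standard deviation and d is your target standard error.
3. Normalize traces by total area. Taking baseline width from the tails, fit Gaussians until about 98% of the area is explained.
4. Match peaks across reactions, using a tolerance well below their spacing. Report mean position, height and area, their standard deviations, and detection counts.

Model only peaks that recur and survive averaging, carrying their uncertainty forward. If few qualify, report the averaged distribution and expanded fraction, and leave step size unresolved.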